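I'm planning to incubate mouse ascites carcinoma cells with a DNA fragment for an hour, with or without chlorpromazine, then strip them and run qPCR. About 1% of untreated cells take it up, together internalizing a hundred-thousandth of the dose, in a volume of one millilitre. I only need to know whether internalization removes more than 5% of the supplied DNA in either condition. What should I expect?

Your pellet combines a few cells that the drug can inhibit with many that it can't, and such totals can misrepresent the few. Whole-cell assays of the signalling protein Rho, for example, miss suppression at the bottom membrane because activity elsewhere covers it. In your cells, chlorpromazine can actually lift the reading around thirtyfold, probably because damaged bystanders admit DNA.

That spoils a conclusion when the total is taken to describe the competent cells' entry route. Your question concerns the total itself, so DNA that leaks in counts as much as any other. Besides, thirty times your baseline is only 0.03% of the dose, and even a thousandfold rise would reach just 1%.

Expect both conditions to fall far below 5%, quite possibly with the treated one higher. Run it as planned, and divide the copies recovered by the copies supplied.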